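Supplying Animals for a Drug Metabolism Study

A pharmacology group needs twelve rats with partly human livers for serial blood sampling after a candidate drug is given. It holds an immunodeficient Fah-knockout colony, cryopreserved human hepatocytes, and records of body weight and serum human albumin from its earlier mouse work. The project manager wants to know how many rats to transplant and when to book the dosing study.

Both answers depend on keeping the hosts alive through months of liver injury. The mouse practice of restoring NTBC after weight loss can cost most of a rat cohort, because weight follows liver damage poorly and complete withdrawal kills in roughly ten days. Continuous low dosing only postpones death to about three weeks. Each injury phase must therefore end on a preset date.

Calibrate in small untransplanted groups. Find a concentration that injures substantially while prolonging survival; expect 0.05 mg/L to resemble withdrawal and 0.5 mg/L to do little. Then select the longest phase tolerated repeatedly, judged by survival, ALT, AST and fibrosis. The margin is narrow, since nine days instead of seven can kill about half. Use Ki67 staining to confirm that cycling induces proliferation in roughly 3% of host hepatocytes and that retrorsine suppresses it.

Unless calibration indicates otherwise, proceed as follows.

1. Maintain rats on 5 mg/L NTBC in drinking water.
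2. Give retrorsine, 30 mg/kg intraperitoneally, two weeks before transplantation to block host hepatocyte division.
3. A week later, begin **seven days at 0.2 mg/L followed by four at 5 mg/L**.
4. On transplantation day, infuse 2.5 million hepatocytes through the portal vein.
5. Continue cycling throughout, with dated instructions for staff. Weight and clinical signs can justify early rescue or euthanasia, but never longer injury.
6. Track serum human albumin, and confirm the human-marker-positive fraction in whole sections from three lobes.

Book dosing provisionally for about seven months, when good grafts may occupy roughly a third of the liver. Do not assume near-complete humanization. Divide twelve by the expected fraction that both survives and engrafts well; an assumed two-thirds means transplanting eighteen. Check that fraction in a pilot, because the evidence is sparse and the contribution of scheduling has not been separated from those of dose and retrorsine.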